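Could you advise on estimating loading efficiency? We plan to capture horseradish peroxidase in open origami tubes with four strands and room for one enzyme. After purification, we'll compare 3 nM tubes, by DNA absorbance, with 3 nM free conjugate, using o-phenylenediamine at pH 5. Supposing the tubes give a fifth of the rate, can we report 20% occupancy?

You would be using a rate as a head count, which requires each molecule to work equally fast in both settings. Enclosure may change that, perhaps through diffusion or local acidity. A few normal enzymes and many slowed ones could give identical signals, so you might blame loading that was nearly complete.

Tubes like yours can show that fivefold deficit, and a larger one with tetramethylbenzidine, but how much reflects vacancies is unknown. Findings also conflict: well-loaded closed cages can give 9–10 times free turnover with ABTS at pH 7.5, for reasons nobody has isolated.

Report relative activity per origami, and establish occupancy separately. Measure your ratio from blank-corrected initial slopes across independent loadings, with matched buffers and non-capturing origami in the reference. Take tubes without capture strands through loading and purification to expose carryover, then use your ratio to set later quantities.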